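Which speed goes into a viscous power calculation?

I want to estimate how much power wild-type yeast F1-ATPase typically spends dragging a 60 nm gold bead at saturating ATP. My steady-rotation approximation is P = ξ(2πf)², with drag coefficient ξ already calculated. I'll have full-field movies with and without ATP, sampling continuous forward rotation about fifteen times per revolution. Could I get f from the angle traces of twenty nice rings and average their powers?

**Best answer:** Get f from power spectra of the whole field. With your motor and label, timing hand-chosen rings returns a maximum speed around 20% below spectral selection and measurement. Squaring turns that into roughly a third less power.

Discard doublets and tracks that switch beads, but keep smudges. Compute the two-sided spectrum of x + iy, giving forward power F and backward power R. Excluding drift frequencies, require sum(F − R)/sum(F + R) of at least 0.15 for the full trace and 0.2 during rotation. Fit a Gaussian to F − R, requiring it to hold at least 80% of the area. Its center is f.

**Comment:** How much can I trust that, and what if it starts accepting junk?

**Reply:** It admits many more beads and improves precision, but that doesn't prove the speeds are absolutely correct. It also needs sustained, mostly one-way rotation well under half the frame rate, which you expect. Count detections without ATP and in the backward direction. If they are common, raise the score thresholds and rerun. Then calculate P for each accepted bead and report the average as a spectrum-based estimate.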